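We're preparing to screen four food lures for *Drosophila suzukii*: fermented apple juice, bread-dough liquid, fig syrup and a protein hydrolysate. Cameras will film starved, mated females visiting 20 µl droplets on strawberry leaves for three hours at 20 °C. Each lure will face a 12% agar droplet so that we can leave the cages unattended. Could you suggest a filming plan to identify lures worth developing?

The detail that catches my eye is that agar is your only control. Females in this setup visit it at least five times as often as water and spend more than ten times as long on it, so a worthwhile lure may not clearly outscore it. It is tempting to blame the gap on water drying out, but there are hints, without numbers behind them, that it is there before drying.

Film about eight arenas per lure against agar and another eight per lure against water. Add about eight of agar against water. Someone will have to replenish the water, as it disappears within 60–90 minutes. First film agar without flies to confirm that it keeps its shape.

Score visits and contact time within each pairing. Agar's popularity depends on what accompanies it, so there is no fixed background to deduct.

If your blanks prove similar, finish the screen with topped-up water. If agar outdraws water and changes the shortlist, report each lure against both, and film an inert bead to check whether any object attracts visits.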